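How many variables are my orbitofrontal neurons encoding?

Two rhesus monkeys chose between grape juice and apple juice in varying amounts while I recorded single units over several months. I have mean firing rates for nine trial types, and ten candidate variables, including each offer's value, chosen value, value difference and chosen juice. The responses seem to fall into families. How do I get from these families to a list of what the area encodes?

The usual approach clusters the responses and reports whichever variable subset maximises adjusted mutual information (AMI) with the clusters. That tends to undercount. Correlated variables have neighbouring clusters, preference shifts between sessions probably blur them together, and the chance correction penalises additions. In data like yours, expect a peak near two even if regression supports about four. That estimate rests on little evidence, so check it by simulating known variables with your correlations, noise and session variability.

Settle the count separately. Using regression, add variables while each explains at least another 5% of responses.

Then use clustering to ask which variables fit. Pool sessions with identical trial types and similar relative values. Centre responses and candidates, scale them to unit length, add mirrored responses and run spherical k-means at several cluster counts. For each subset, assign responses to the nearest signed variable by cosine similarity, and compute AMI between the two partitions. Report the best subset at every size, highlighting your regression count. Before calling these cell classes, confirm that clustering exceeds that in category-free simulations.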